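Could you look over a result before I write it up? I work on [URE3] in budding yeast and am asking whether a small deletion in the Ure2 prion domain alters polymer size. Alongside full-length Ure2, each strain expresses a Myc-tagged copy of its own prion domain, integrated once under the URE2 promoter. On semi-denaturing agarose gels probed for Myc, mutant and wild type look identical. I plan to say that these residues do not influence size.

Repeat the comparison in strains without the Myc-tagged fragment before you make that claim. An extra prion domain takes part in the aggregates it reports on. With Sup35, such a fragment can hide a mutation's size effect even when it is single copy, natively driven and matched to the mutant. The evidence for this is narrow and may not extend to Ure2, so check directly.

First, obtain both alleles with the same [URE3] variant and no tracer. Confirm similar Ure2 levels, run your agarose gel, and detect with an antibody against Ure2. Your conclusion should rest on this pair.

Next, if later work needs Myc, tag full-length Ure2 of each genotype. Run these strains beside the untagged pair, and keep the construct only if any difference retains its direction and rough magnitude.

Finally, if the shift is slight or absent, seek independent evidence in untagged cells, such as seed recovery after partial depletion with guanidine, with the timing worked out for [URE3].

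For now, your blot supports only "no detectable difference when the tagged prion domain is co-expressed."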